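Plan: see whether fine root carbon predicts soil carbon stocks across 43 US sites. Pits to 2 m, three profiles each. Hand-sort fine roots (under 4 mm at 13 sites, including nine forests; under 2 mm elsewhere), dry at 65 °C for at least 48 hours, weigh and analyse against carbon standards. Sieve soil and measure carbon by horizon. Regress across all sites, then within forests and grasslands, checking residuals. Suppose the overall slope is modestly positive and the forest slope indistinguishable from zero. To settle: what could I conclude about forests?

Let's draw the forest plot, with root carbon along the bottom and soil carbon up the side, and circle the nine sites sorted to 4 mm. Woody roots between 2 and 4 mm are heavy, so those points sit too far to the right. Could that flatten a real slope?

We can size it roughly. Suppose the wider cutoff raises root carbon by 50 to 100% at about half our forests. On a natural log scale, that adds a variance of about 0.04 to 0.12. Forests across the US differ severalfold in fine root mass, so the true variance might be around 0.4. Our slope would then shrink by roughly 10 to 25%. That could tip a borderline result, but it would hardly erase a strong relationship. Even halving the slope would need about a three- to fourfold inflation, unless the circled sites also happen to have carbon-poor soils. We can check that by adding cutoff as a term in the forest regression and comparing the two groups' residuals.

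Next we draw the confidence band. If about twenty sites are forests, an observed correlation near zero has an interval of roughly plus or minus 0.45. That argues against a strong relationship while leaving room for a modest one, and it limits us more than the cutoff probably does.

So we can conclude that standing fine root carbon shows no detectable relationship with soil carbon stocks across these forests, and the mixed cutoff is unlikely to be the reason. We should report the slope and its interval alongside the cutoff-adjusted version. The positive overall slope may come from grasslands or differences between ecosystem types, so we shouldn't apply it to forests. Roots may still supply much of the forest soil carbon, since standing mass measures neither their turnover nor how long their carbon persists.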